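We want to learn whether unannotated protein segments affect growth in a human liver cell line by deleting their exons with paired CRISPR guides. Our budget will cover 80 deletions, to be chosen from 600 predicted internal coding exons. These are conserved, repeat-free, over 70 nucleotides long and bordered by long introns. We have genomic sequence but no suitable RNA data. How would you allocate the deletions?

Prioritize candidates with less silencer coverage than their flanks, since deleting unused sequence tests no protein segment. In human coding exons, this beats exon-only silencer scoring by roughly ten points, reaching about 70% balanced accuracy.

Using ESScomb, the combined silencer hexamers, measure sense-strand coverage inside each candidate, minus 3 nucleotides per end (De). Pool 100 intronic nucleotides per side, skipping 20 before and 6 after (Di). Calculate (De − Di) / max(De, Di), or zero if neither has matches.

Take up to 80 scoring below −0.216, lowest first, and confirm splicing before ordering guides.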